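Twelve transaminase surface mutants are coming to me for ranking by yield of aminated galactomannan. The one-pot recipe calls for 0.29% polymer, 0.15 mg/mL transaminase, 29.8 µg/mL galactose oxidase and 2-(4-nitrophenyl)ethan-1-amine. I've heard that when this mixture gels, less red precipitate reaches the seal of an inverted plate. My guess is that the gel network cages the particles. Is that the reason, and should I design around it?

Caging is the probable explanation, though I can't treat it as settled. Collection certainly is incomplete when galactomannan gels in this reaction, and that alone could distort my ranking.

The measurement depends on the transparent layer that forms on clear adhesive film during inverted shaking. I'll read it upright at 440 nm against fully reacted pyruvate, within the roughly linear span of 0.1–1.0 mM. Stirring up the wells and resealing would only lose the color already collected, so the first film stays on.

The useful change is a fivefold cut in oxidase, along with catalase and peroxidase. That leaves about a quarter as much color in the liquid while keeping over nine tenths of the product signal, though it may not do so for every transaminase. Cutting further costs more product.

For my mutants, I'll run a spare plate with standards and no-transaminase blanks, then compare blank-corrected color on the rinsed film and in the liquid. Any mutant leaving much more behind than the standards gets a matrix calibration and direct product analysis. Low yields get independent confirmation too. I'll run the ranking at about 6 µg/mL oxidase.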